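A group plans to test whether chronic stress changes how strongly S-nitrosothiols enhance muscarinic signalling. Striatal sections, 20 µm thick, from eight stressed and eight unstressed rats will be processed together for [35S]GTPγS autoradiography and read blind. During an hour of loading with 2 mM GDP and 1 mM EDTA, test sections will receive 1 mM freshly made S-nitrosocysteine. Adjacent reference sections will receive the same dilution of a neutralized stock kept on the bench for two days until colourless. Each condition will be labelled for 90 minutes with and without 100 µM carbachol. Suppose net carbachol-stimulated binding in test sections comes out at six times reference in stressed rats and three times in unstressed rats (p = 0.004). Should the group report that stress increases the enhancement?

A sixfold against a threefold response looks persuasive, and joint processing, blind reading and adjacent sections make a batch or anatomical artefact unlikely. Provided the rat was the unit of analysis, I would accept that the ratios differ. What matters is which part of the ratio moved.

In illustrative units, unstressed rats might go from 100 in reference sections to 300 in test sections. Stressed rats could go from 100 to 600, or from 50 to 300. The latter gives your exact result with identical signalling after S-nitrosocysteine, perhaps because both groups reach a ceiling at this near-saturating carbachol concentration. It requires only a halving of the reference response, which nothing stated excludes. Net binding is also a subtraction, so a small shift in basal binding can move a small denominator considerably.

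Could the reference treatment itself do that? Loss of colour indicates loss of the nitrosothiol, but the decomposed stock typically contains cystine and nitrite or nitrate, at up to roughly 0.5 mM and 1 mM after dilution. Residual nitrosothiol should be slight after two days, and neutral nitrite is a poor nitrosating agent. Cystine, however, can exchange with protein thiols, and these products are present for an hour at concentrations far above those of the receptors. If stressed tissue were more susceptible to them, its reference response could fall. That is only a risk, but the design has no untreated condition to distinguish it from greater enhancement by the fresh compound. EDTA and GDP are common to all sections and do not resolve it.

I would not yet report that stress increases the enhancement. Examine the absolute basal and stimulated binding for each condition, and run spare adjacent sections with buffer alone alongside fresh and decomposed stock. If the aged stock matches buffer and the stressed rats show a larger absolute gain, the claim is supported. For now, I am confident only that stress changes the response to fresh stock relative to decomposed stock.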